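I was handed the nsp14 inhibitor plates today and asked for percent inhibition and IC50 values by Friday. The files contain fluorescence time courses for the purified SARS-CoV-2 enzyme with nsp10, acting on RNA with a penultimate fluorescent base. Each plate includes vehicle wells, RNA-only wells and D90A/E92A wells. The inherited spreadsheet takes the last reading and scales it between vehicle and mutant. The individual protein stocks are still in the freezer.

I should anchor complete inhibition to the RNA-only wells and work from slopes. The spreadsheet assumes that D90A/E92A is dead, and labs disagree about that. There is thin evidence for slow, nsp10-dependent 2-aminopurine release, while FRET and gels elsewhere show nothing even with plenty of protein. With no explanation available, I have to check our stock.

How much could it matter? Approximate conversion is 1 − exp(−3rt/T), where r is relative rate and T is the time wild type takes to reach 95%. If r were 0.05, purely for illustration, the mutant would be half finished at 5T. My assay window would halve, and strong inhibitors would score above 100%. Partly inhibited wells would also catch up with vehicle, distorting the IC50 values further.

First I'll plot the mutant against RNA alone. A short, flat trace won't reassure me, since this reporter takes two excisions and could still be in its lag.

Next I'll run a pilot well past the wild-type plateau, using 10 µM duplex, 40 nM nsp14, 400 nM nsp10 and 2 mM magnesium at 30°C, exciting at 310 nm and reading at 380 nm.

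I mustn't dismiss a rise as dirty protein. After confirming that the stocks were purified separately, I'll include nsp10, mutant and wild type individually, plus both mixtures, at matched concentrations. Signal only on mixing would support intrinsic activity, without excluding wild-type carryover. Comparable signal from one stock would point to contamination. I'll also check cleavage by those stocks on a gel.

Then I'll calculate conversion from equimolar standards as (F − F_RNA)/(F_free − F_RNA), note the lags, and fit the following linear slopes per unit enzyme, v. The dose-response fits will use percent inhibition = 100 × [1 − (v_compound − v_blank)/(v_vehicle − v_blank)].

My report will state separately whether mutant activity was detected, with our conditions and detection limit.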